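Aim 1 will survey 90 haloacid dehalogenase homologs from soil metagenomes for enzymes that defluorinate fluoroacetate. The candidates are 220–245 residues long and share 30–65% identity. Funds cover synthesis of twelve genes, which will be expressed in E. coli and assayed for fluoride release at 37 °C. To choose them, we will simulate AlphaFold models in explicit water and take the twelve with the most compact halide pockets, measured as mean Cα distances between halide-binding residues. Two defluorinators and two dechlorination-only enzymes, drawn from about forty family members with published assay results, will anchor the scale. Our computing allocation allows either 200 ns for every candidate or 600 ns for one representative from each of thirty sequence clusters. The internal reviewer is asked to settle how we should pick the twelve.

Both options cost 18 µs, so I first wonder whether depth beats coverage. Local pocket relaxation should mostly fit within 200 ns, and 600 ns would not guarantee sampling slow rearrangements. Clustering also leaves sixty candidates unexamined, when a few substitutions can separate a defluorinator from its neighbours. That favours coverage, provided the score means something.

The sequences first become models, which should be sound for this conserved fold. The trajectories then become Cα distances, and here I lose the side chains that actually contact fluoride. A small distance could mean a well-fitted halide site, but also an empty pocket that has collapsed. Compactness is chemically reasonable, since fluoride is small and needs close stabilisation, but real differences may be no larger than model error. Taking the twelve smallest values then risks enriching for distorted models.

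Would the anchors expose that? A meaningless score puts both positives ahead of both negatives one time in six, so they offer little protection. Nor would the assay rescue me. Fluoride release is direct, and insoluble proteins can be recognised on a gel, but by then the gene budget is spent.

What remains unsettled is whether compactness predicts activity, and about forty characterised enzymes are available to test that. At 100 ns each they would cost 4 µs, and treating all ninety candidates identically would cost another 9 µs, within the allocation.

I would therefore approve neither schedule yet. I would fix the score's definition and benchmark it on the characterised enzymes, counting as negatives only those actually tested on fluoroacetate. If it separates the classes better than sequence similarity to the other known defluorinators does, it picks the twelve from all ninety. Otherwise, sequence similarity picks them, spread across clusters. I am confident in benchmarking first, though I cannot say whether compactness will pass.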